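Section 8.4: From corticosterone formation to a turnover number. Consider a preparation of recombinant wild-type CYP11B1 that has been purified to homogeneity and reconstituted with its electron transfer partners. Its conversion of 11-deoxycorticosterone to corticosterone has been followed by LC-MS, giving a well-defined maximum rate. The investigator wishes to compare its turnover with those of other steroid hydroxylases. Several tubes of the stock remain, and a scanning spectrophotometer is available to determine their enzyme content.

Above all, count the enzyme in a way that leaves no unreduced fraction undetected. Either measure it in the ferric state, or use Cymal-5 to obtain complete conversion to the CO complex and confirm this in absolute spectra. The conventional CO difference assay falls short because dithionite reduces only a portion of CYP11B1, even when saturated with substrate, and the complex formed is unstable. Ferric enzyme cancels out on subtraction, so the trace can look faultless. The usual size of the error is unknown, but overlooking half the protein would make turnover appear twice as fast.

Begin with two portions of about 1 µM enzyme at room temperature in 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cells, and scan against a matched enzyme-free reference after each addition. Expect an initial maximum near 417.5 nm. One near 392 nm suggests that a substrate-like molecule is already present.

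Bring the first portion to 400 µM 11-deoxycorticosterone using a concentrated DMSO solution. For a Kd of 15 µM, this fills about 96% of sites. The band should settle near 392 nm and respond no further to steroid. If a low-spin shoulder lingers, look for a competing ligand such as imidazole. Then calculate:

Stock concentration (µM) = A393 × dilution factor / 0.096.

The second portion receives 5 mM Cymal-5 and no substrate. Add a few grains of fresh dithionite, record the spectrum, and gently introduce CO. Follow the 448 nm band to its greatest height. A surviving peak at 392 nm marks unreduced enzyme, whereas a bump at 420 nm suggests inactive P420. If conversion is complete, subtract the spectrum taken just before CO:

Stock concentration (µM) = (ΔA450 − ΔA490) × dilution factor / 0.091.

Agreement between the estimates supports their use. Where reduction is unfinished or P420 increases, adopt the ferric estimate, recognizing that it rests on a general P450 coefficient and can include inactive heme. Finally, divide the maximum rate by the enzyme concentration in the incubation. Cymal-5 may bind as substrates do and should never enter those incubations.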